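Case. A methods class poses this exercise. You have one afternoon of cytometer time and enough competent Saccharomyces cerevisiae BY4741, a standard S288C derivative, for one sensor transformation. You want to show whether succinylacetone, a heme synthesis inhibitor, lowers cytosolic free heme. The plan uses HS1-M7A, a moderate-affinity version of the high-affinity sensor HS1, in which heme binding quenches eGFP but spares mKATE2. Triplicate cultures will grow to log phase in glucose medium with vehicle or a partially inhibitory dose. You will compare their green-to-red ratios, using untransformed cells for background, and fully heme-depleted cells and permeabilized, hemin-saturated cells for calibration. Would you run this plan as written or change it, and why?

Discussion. With only one transformation, I need the sensor to be partly occupied in untreated cells. If it is saturated, heme could fall without changing the signal, and if it is nearly empty, there is no room to see a fall. Would the weaker binder be too empty here? From what I know of these sensors, they were developed in this yeast background, where cytosolic HS1 is essentially saturated and M7A is partly occupied during growth on glucose. That is remembered knowledge, not something the affinities alone tell me, and it argues against switching to HS1.

The strain gives me brief pause, because S288C derivatives carry a defective HAP1 allele, which alters heme-responsive transcription. Glucose also represses respiration. Either could matter if I were borrowing a working range from another strain or carbon source, but these are the conditions in which M7A is known to work.

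Could succinylacetone change the ratio without changing heme? Slower growth might alter sensor abundance, but both fluorophores are in one protein, so that largely cancels. Differences in maturation or cytosolic pH could matter under severe stress, but partially inhibited cultures in log phase on glucose should be much less affected. Heme precursors can fluoresce red, yet this drug blocks the pathway before porphyrins form, so it should not create that artefact. Untransformed cells cover ordinary autofluorescence.

The sensor might also buffer the pool that it measures. That would trouble an exact concentration more than the direction of a change between cultures carrying the same construct. Finally, the depleted and saturated samples will show where the vehicle ratio lies within the usable range, so the assumption I care most about is already tested in the afternoon's run.

I would run the plan as written. I am fairly confident that succinylacetone will relieve eGFP quenching and raise the green-to-red ratio towards the depleted value, and I would read a consistent rise across the triplicates as a fall in cytosolic free heme.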